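"No response" is the tempting verdict when extra threonine transfer RNA leaves a target protein unchanged relative to a fluorescent control protein. But both may have risen, the control possibly because this RNA reads more codons than expected. Any standard that responds to the intervention can erase an effect or invent one.

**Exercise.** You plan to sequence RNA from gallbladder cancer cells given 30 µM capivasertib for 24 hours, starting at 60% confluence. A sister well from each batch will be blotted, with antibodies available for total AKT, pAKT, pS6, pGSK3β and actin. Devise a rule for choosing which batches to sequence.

**Solution.** The customary standard, total AKT, lies within the intervention's reach, so its changes could be mistaken for differences in input. It corresponds to the fluorescent control, but moves the opposite way: a day of capivasertib at this dose can lower it. That inflates pAKT/total AKT, and insisting on constant AKT could send only weakly treated batches for sequencing.

Write instead: "Pass if actin is even and pS6/actin is below matched vehicle, confirmed by pGSK3β. Lower total AKT is acceptable but unnecessary." Derive cutoffs from about three independent pilots, checking that vehicle compared with vehicle fails. Use the same pilots to set pAKT's direction, since its usual rise is not universal.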